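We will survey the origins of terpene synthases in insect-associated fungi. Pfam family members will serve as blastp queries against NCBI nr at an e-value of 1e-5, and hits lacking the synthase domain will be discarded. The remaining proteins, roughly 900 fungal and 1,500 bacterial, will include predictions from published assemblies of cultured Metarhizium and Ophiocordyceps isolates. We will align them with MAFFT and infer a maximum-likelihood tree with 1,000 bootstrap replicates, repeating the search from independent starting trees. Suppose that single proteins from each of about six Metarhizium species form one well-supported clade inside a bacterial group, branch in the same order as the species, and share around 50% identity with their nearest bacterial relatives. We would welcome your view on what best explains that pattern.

Let's imagine we announce a gene transfer and turn out to be wrong. Bootstraps and repeated searches cannot tell us whose DNA went into an assembly, so a bacterial contig annotated as fungal would pass both. But what would contamination require here? Six assemblies would each need a related contaminant carrying this gene, and those contaminants would have to reproduce the Metarhizium species tree. Ordinary contaminants should be scattered, or nearly identical to one another, and usually much closer than 50% to sequenced bacteria. A codiverging symbiont could produce the pattern, but its persistence through culture in six species is a considerable extra assumption.

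We could also be fooled by long-branch attraction, since terpene synthases diverge quickly. However, 50% identity is substantial for this family and supports real bacterial affinity. Inheritance from the common ancestor of bacteria and fungi would require losses across an enormous number of lineages.

Our best explanation is therefore a single horizontal transfer from a bacterium into an ancestor of these Metarhizium species, followed by vertical inheritance and divergence. The nesting gives us the direction, although it does not identify the exact donor. Conserved fungal neighbours flanking the gene would be a quick confirmation.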